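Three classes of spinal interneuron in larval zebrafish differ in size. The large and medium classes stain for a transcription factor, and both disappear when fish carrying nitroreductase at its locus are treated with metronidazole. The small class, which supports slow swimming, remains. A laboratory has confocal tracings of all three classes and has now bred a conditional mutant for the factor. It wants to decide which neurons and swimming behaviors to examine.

Ablation data arise when a continuous quantity meets a threshold. A neuron dies only if it makes enough enzyme, so a survivor may still transcribe enough of the gene to depend on it. The small class therefore belongs in the analysis.

Begin with fluorescent in situ hybridization in normal larvae. Record each cell's mean intensity minus background, checking specificity in mutant tissue. If sensitive measurements find nothing, expect no direct effect. Otherwise, rank the classes by signal and identify traits that follow that order. If arbor size falls with expression, predict that deletion shrinks all three classes, taking the smallest below its normal range.

Compare matched spinal segments, confirm identity with independent markers, and count neurons to exclude loss. Measure the regularity of slow swimming, since larvae that still swim may swim poorly.

This reasoning rests on limited evidence from one mouse factor, so use a pilot to check direction and estimate size. Assigning a deficit to the small class requires deletion restricted to that class.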